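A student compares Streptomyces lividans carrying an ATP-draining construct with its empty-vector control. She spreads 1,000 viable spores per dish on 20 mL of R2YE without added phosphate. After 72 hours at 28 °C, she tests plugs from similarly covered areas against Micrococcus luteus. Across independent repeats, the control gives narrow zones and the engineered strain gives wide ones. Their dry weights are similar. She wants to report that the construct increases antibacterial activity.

Question 1. When can the way plates are seeded spoil this kind of comparison?

Trouble arises with heavy inocula, around 10⁵ spores per plate. Crowding can switch on antibiotic production in the control, probably through starvation, so both strains may give equal zones even when chemical analysis would separate them. The remedy is to compare them at about 10³ spores.

Question 2. Does she need to change her plating?

She does not, because she already used 10³ spores, and the narrow control zones show that background production stayed low. Findings on density are limited and vary between laboratories, so you should always check your own control's activity. Hers passes that check.

Question 3. How should she analyse and report the result?

She should compare zone diameters as usual, giving the mean difference and its uncertainty across the independent repeats. The similar dry weights make extra mycelium an unlikely explanation. She can go ahead and report that the construct increases antibacterial activity under these conditions, stating the medium, inoculum and sampling time.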